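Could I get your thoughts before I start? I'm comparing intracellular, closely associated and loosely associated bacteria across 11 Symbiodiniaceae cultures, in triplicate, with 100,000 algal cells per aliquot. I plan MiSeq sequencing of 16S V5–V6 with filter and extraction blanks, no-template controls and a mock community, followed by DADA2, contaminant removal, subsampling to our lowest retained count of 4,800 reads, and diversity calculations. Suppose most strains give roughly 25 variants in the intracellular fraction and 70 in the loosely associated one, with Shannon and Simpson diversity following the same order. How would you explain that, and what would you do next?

The number I pause on is 4,800 reads, since subsampling discards rare variants and you're comparing richness. At that depth, though, a variant making up 0.1% of a sample gets about five reads and is detected roughly 99% of the time. With only 25 to 70 variants, your rarefaction curves should be near their plateau. Any missed tail is probably longer in the richer fraction, which would narrow the gap, and Shannon and especially Simpson barely respond to such rare members. So the depth is enough, and your blanks cover reagent background in the low-biomass intracellular samples.

I'd read the result as a real difference, most simply explained by selection. The medium and the zone around the algae offer varied exudates that support many bacteria, including ones feeding on each other's products. Living inside requires entering the cell, avoiding digestion and tolerating conditions there, which fewer taxa can manage. The agreement of Shannon and Simpson tells you that the difference extends to the abundant members.

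Next I'd test the fraction effect with strain as a random effect, so the triplicates aren't counted as independent cultures, and see where the closely associated fraction falls. Then I'd ask whether the intracellular variants are a subset of those outside, and which recur across all 11 strains. Those recurring taxa are the ones to localize by FISH and confocal imaging, and to try isolating for functional work.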